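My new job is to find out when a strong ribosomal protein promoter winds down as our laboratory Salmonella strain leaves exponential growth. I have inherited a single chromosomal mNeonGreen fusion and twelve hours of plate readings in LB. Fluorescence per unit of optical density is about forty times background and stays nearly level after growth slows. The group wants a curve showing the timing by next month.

Level curves like this arise because stable fluorescent protein disappears mainly through dilution. When division slows, old protein lingers even if transcription has fallen. I need an ssrA tag so that ClpXP clears it.

The important decision is which tag. AAV is the familiar compromise on plasmids, but one chromosomal copy supplies far less protein, and AAV could take me down to background despite the strong promoter. I will use ASV. Its slow label undersells it on mNeonGreen, where I can expect halving in about an hour at a cost of less than half the brightness.

Not every lab sees the same behavior, so I will measure mine. I will grow the ASV strain, the inherited fusion and the nonfluorescent parent, confirm drug sensitivity, and add chloramphenicol plus spectinomycin. From readings every ten minutes for three hours, corrected for background and density, I will find when tagged divided by untagged falls by half. I will do that in exponential and early stationary cultures, then verify a known shutoff. Prolonged starvation would need its own check.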